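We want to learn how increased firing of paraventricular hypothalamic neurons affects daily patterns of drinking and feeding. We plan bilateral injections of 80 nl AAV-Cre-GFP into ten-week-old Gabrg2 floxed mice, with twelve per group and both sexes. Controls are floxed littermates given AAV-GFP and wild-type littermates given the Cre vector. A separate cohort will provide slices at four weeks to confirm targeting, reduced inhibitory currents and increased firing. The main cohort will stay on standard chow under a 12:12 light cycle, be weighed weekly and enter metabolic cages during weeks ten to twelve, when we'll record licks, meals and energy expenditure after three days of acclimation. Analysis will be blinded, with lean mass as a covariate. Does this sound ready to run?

Most of the usual problems are covered. Wild-type mice given Cre address vector and Cre toxicity, floxed mice given GFP address the allele and surgery, and acclimation should limit the effects of unfamiliar cages. Weight gain could complicate energy expenditure, but weekly weights and the lean mass covariate will help you interpret it.

My concern is the gap between confirming increased firing at four weeks and measuring behavior at ten to twelve. Validating once in a separate cohort is reasonable when a manipulation produces a stable state. The deletion is permanent, but its effect on firing need not be. Over another six to eight weeks, disinhibited neurons may reduce their excitability or weaken their excitatory inputs. Sustained drive could also exhaust or kill some of them, particularly neurosecretory cells with a heavy demand for peptide synthesis. I cannot say how likely that is here, but neither control would reveal it, because neither experiences the disinhibition.

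This matters because losing paraventricular function can itself produce striking changes in your readouts. Reduced vasopressin output can increase drinking, while loss of satiety neurons can cause overeating and obesity, and either could blur daily rhythms. You could obtain a strong, reproducible phenotype and attribute it to increased firing when it actually reflects reduced output. Healthy slices at four weeks would not distinguish these explanations, and surviving cells could still fire quickly in a depleted nucleus.

I would run it with two changes. Move the slice cohort to weeks ten to twelve, recording all groups at a matched time of day, so that firing is established when behavior is measured. Then perfuse the main cohort after the cage recordings and count paraventricular neurons blind, using a general neuronal stain alongside vasopressin and oxytocin, since GFP alone cannot show which cells have disappeared. Attribute the phenotype to increased firing only if firing remains elevated and the population is intact.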